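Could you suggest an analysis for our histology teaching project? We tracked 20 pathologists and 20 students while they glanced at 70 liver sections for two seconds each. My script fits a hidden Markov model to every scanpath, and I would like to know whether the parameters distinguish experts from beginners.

The usual route is to fit once, cross-validate and permute the labels, but that ignores the randomness in fitting. The initialization seed can decide significance despite averaging over 70 sections, and permutations never revisit the fits.

Commit to ten or more seeds now, and repeat everything under each, from model fitting through to shuffling expertise among observers. Shuffled accuracy should sit around 50%, so investigate leakage if it is far higher. Show accuracy, empirical chance and p for every run. Should the verdict change between runs, say that the evidence is fragile.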